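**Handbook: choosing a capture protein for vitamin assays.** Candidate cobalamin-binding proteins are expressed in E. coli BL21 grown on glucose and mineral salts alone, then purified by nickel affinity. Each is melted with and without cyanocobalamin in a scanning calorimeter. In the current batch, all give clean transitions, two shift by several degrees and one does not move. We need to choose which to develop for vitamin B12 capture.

Normally we advance whatever shifts, which can miss proteins already filled by a ligand from the culture. Those need four dialyses and a repeat screen. However, E. coli cannot make cobalamin from scratch, and this medium supplies no corrinoids, so proceed normally.

1. Accept the scans without stripping, because there was no cobalamin to carry over.
2. Set the unresponsive candidate aside, since it gives no evidence of binding.
3. Measure both responders by titration calorimetry, because the larger shift need not belong to the tighter binder.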